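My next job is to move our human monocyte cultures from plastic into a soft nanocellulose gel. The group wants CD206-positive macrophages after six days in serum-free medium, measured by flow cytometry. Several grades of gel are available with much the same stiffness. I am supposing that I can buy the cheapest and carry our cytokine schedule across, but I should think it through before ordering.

Matching stiffness will not make these gels equivalent. The phosphorylated kind induces CD206 by itself, in about four cells out of five, which is comparable to M-CSF plus IL-4 on plastic. Carboxylated gel gives nearer two in five and sulfated gel one in four, though I should not lean on the exact spacing. Unmodified gel matches untreated plastic. If I added cytokines everywhere, I would never learn whether I needed them.

I will therefore embed CD14-selected cells at 2 million per mL in 0.5% phosphorylated birch gel, under serum-free MammoCult with 4 µg/mL heparin. Each of three donors also gets two plastic cultures, one untreated and one with 50 ng/mL M-CSF from the outset and 20 ng/mL IL-4 on day three. On day six I will release the cells with cellulase, count the live ones and compare CD206 donor by donor.

The product is only M2-like, so anyone needing conventional M2a cells must keep the cytokines. For our purpose, I will drop them if yield is adequate and the gel clearly outperforms untreated plastic while approaching the treated wells.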